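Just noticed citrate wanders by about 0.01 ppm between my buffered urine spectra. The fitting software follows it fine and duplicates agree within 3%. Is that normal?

Yes, that's normal. Citrate is one of the most mobile signals in urine, because its shift depends on pH, ionic strength and binding to calcium and magnesium. Buffer narrows the pH range but doesn't even out those ions, so 0.01 ppm between samples is unremarkable. With the software following it and duplicates within 3%, you can carry on as you are.

It would only need attention if you later bin the spectra or run multivariate statistics on the full traces, where a moving peak can look like a concentration change. In that case, align the region first, use one wide bin from about 2.5 to 2.7 ppm, or simply use your fitted concentrations. The fitted values are the best choice, since dimethylamine sits near 2.72 ppm and can creep into a wide bin.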